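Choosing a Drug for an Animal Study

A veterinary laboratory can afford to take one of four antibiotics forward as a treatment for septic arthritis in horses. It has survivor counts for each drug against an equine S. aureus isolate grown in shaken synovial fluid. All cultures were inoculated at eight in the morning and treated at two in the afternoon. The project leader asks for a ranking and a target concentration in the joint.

A ranking drawn straight from these counts would treat one form of the infection as the whole. Shaken at 37°C and 200 rpm from 10^5 CFU/ml, S. aureus forms aggregates of 5–30 µm in roughly six hours and visible clumps by roughly nine. Both occur in infected joints. The afternoon dose probably met only the smaller form, and the best drug against it may not be best against clumps.

Before ranking, establish the local timetable, because reports conflict and some setups produce clumps within two hours. Using the actual isolate, fluid lot and vessel, inspect cultures before, at and after six hours, and measure the widest span of SYTO 9-stained aggregates by confocal microscopy.

Then test every candidate twice: once when most cells occupy 5–30 µm aggregates without visible clumps, and once after clumps appear. Disperse samples by sonication and proteinase K, and calculate log kill as log10(count at dosing/count after 24 hours).

Favour a drug that performs well at both sizes, and base the target concentration on the more demanding one.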